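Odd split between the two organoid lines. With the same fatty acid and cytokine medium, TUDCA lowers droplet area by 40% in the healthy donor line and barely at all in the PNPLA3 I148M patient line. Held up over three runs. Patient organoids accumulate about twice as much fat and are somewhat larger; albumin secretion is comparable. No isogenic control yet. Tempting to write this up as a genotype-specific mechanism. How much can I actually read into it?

You can say these two lines respond differently, but with one donor each, genotype is confounded with genetic background, size and lipid load. Three runs establish repeatability only.

1. Compare absolute lipid loss per cell in size-matched organoids. The same loss from twice the fat would give 20%, so baseline may explain part of the split.
2. Titrate fatty acids in both lines, including a low load where starting lipid matches, then run a TUDCA dose response with an ER stress marker such as CHOP. Heavy palmitate loading can hide TUDCA's effect on lipid in cultured hepatocytes, and the same may apply to your fattier organoids. A restored response points to overload.
3. If resistance persists, add at least three donors per genotype or, better, correct I148M and test whether sensitivity returns.

For now, I'd write "TUDCA responsiveness was reduced in a patient line carrying PNPLA3 I148M at the fatty acid load tested" and leave the mechanism as a hypothesis.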